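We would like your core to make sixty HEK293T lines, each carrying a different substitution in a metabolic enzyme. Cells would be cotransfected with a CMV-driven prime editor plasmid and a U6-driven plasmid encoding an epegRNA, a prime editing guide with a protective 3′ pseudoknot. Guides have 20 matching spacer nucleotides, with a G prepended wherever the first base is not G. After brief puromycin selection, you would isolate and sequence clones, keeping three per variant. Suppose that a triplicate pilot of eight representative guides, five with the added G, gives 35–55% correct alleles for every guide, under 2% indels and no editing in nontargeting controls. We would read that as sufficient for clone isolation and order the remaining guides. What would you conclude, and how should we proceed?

A pilot with 35–55% correct alleles for every guide looks strong, but I want to see whether it could mislead me about the other fifty-two.

The added G could matter, since it helps U6 transcription but may leave an unmatched base at the guide's end. Five of the eight guides had it and all worked, so I can drop that worry. Poor delivery, weak editor expression and a troublesome pseudoknot are answered by the same result. Clean nontargeting controls argue against a sequencing artefact, and triplicates make a lucky transfection unlikely.

Allele frequency is not clone frequency, though. I know HEK293T is roughly triploid, with copy number varying by locus. If three copies were edited independently, about 4–17% of cells would have all three changed. In practice, cells receiving plenty of editor tend to edit several copies, so the fraction is probably higher. Even if fully edited clones are required, the pessimistic figure means screening about seventy on average to find three, and the optimistic one about eighteen. That is substantial but ordinary work for a core, and the planned sequencing will identify them. Indels below 2% will remove few candidates.

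Could losing enzyme activity prevent some clones from growing? That is possible for particular substitutions, but nothing here says the enzyme is essential in culture, and it would not make the guide order a mistake. Variation between clones is also real, and keeping three per variant already provides for it.

Eight successes cannot guarantee sixty, because prime editing depends on the local sequence and template. Still, these guides were representative and none was marginal. I might end up redesigning a few, and a larger pilot would scarcely identify those more cheaply than production itself.

I am confident that their reading is sound and that the efficiency supports clone isolation. We should order the remaining guides under the same design rules, then transfect, select, isolate and sequence as proposed.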